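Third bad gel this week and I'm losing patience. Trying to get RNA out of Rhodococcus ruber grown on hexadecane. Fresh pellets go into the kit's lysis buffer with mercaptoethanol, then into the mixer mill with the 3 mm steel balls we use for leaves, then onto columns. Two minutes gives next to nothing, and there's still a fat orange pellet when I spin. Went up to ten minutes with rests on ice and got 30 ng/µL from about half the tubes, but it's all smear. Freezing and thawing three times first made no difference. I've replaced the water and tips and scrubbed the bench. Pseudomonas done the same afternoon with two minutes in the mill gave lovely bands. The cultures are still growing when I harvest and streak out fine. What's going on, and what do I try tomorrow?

Your Rhodococcus is almost certainly not breaking open. Steel balls of 3 mm are too big for small cells with tough mycolic acid walls, hence the orange pellet. Longer milling probably shears and heats the little RNA released. Pseudomonas lyses easily, so it only clears your reagents.

Tomorrow, use lysozyme, which opens these walls given a high dose and enough time. Resuspend about 10 mg of wet cells in 100 µL of 40 mg/mL lysozyme, without detergent, for one hour at 37 °C. Add your lysis buffer, run the columns and treat with DNase. Avoid TRIzol here, as it recovers RNA poorly from these digests. Expression may shift during that hour, so check small or brief responses against cells stabilized at harvest.

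Hexadecane carryover is the next suspect, though alkane clumps usually digest without washing. Spin briefly, keep any floating cells and remove the oil. Drop the freeze-thaws, which give RNases time to work. Include a broth-grown culture if you can, because if only that works, oil is the likely problem. In that case, wash with 500 µL of 0.1% Tween 80, then 0.5% NaCl, before digesting.

As a fallback, use 0.1 mm zirconia/silica or glass beads, about 0.3 mL in a 2 mL screw-cap tube, with 20 to 30 mg of wet cells and 700 µL of your lysis buffer. Mill at 30 Hz in 1 minute bursts, icing between them. Compare two, four and six bursts, checking breakage under the microscope. Spin and transfer the supernatant before adding ethanol.

Without lysozyme or beads, grind the pellet under liquid nitrogen and add the powder to TRIzol while still frozen. Separate with chloroform and load the aqueous phase, mixed with an equal volume of 70% ethanol, onto your columns.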